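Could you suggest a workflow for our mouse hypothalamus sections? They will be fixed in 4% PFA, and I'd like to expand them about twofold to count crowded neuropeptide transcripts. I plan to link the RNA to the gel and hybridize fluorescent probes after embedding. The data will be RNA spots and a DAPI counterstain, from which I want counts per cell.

Your signal comes from probes added later to gel-anchored RNA, so there is no protein-bound dye to protect. Protecting such dye is the motive for omitting softening, which a lightly anchored, high-acrylamide, low-acrylate preparation allows at twofold expansion in mouse brain. Labs get differing results with unsoftened tissue, so that route needs checking, and you have no reason to take it.

Follow your usual RNA protocol: anchor, embed, digest with proteinase K, wash, hybridize and image in its specified buffer. Confirm shape and spot quality on your first section, and keep the digestion.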